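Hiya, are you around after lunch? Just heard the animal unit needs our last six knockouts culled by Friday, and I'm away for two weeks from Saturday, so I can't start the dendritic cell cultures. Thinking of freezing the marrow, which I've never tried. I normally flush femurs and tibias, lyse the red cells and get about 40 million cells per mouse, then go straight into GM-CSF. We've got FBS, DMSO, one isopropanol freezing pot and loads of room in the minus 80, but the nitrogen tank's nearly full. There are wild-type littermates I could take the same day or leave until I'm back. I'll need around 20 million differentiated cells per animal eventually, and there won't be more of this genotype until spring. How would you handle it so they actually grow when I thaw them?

I'd freeze it. Marrow grows well in GM-CSF after thawing, and two or three weeks at minus 80 is fine. Freeze the wild types alongside, so freezing doesn't masquerade as a genotype effect.

1. Check the pot's capacity. Most hold 18 vials, so at three vials per mouse, I'd do three knockouts and three wild types on each of two days. Start each run with the pot thawed and the isopropanol at the line. If it must be one day, borrow a second pot.

2. Flush and strain as usual, keeping the cells cold. Skip the lysis, since it adds stress and few red cells survive thawing.

3. Resuspend each mouse's marrow in 3 ml of cold 90% FBS with 10% DMSO, giving three vials of roughly 13 million nucleated cells. Get the pot into the minus 80 within about ten minutes.

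4. Next morning, transfer the vials on dry ice to a box at the back of the freezer. Squeeze one per knockout into nitrogen if you can, as insurance until spring.

5. Thaw quickly at 37°C, add 10 ml of warm medium dropwise, and spin at 300 g for five minutes. A little DNase I helps if they clump.

6. Plate 3 to 4 million live cells per 10 cm Petri dish, straight into 20 ng/ml GM-CSF or your usual dose. Feed on days three and six. Expect early death and perhaps a day or two's lag, so don't bin sparse plates.

Even 50% recovery leaves 20 million starting cells per mouse, which should cover you, as you'd normally get at least one differentiated cell per cell plated.

When you're back, thaw one wild-type vial first and check yield, CD11c and MHC II before touching the knockouts. If it grows poorly, try denser plating and fresh GM-CSF. Taking the hips and humeri this week would give you extra cells per vial, and do save tail tips to confirm the genotypes.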